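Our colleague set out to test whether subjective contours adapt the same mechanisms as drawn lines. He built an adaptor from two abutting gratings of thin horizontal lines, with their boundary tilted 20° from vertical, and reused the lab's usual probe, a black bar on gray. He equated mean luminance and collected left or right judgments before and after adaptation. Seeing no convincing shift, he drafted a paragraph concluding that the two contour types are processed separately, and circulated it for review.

The conclusion does not follow yet. Between adaptation and test, he changed the contour type and also removed a whole field of lines. Tilt aftereffects depend partly on background similarity, and equating luminance does not supply that. Transfer can all but vanish on gray while remaining reliable among lines like the inducers. Dividing by a bar-to-bar aftereffect would not help, since only that denominator enjoys matching backgrounds.

He should rerun the experiment as follows, and the first change matters most.

1. Make the probe's background from the gratings. Retain their orientation, line width, spacing and luminance, as well as the field luminance and aperture. Take out the offsets so that the boundary disappears, put the unbroken lines halfway between the adapting lines' positions, and overlay the black bar.
2. Add a version in which the lines stop before touching the bar, to test whether crossings matter. For a bar 0.1° wide, clear a strip of about 0.5°. Jitter the ends by up to 0.3° so that they create no new edge.
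3. Include gray and short vertical lines as mismatched backgrounds of the same mean luminance. Give both short-line displays equal total line length, and jitter the vertical lines' positions so that gaps cannot signal tilt.
4. Collect unadapted judgments on all four backgrounds and counterbalance the adaptation blocks. Fit P(clockwise) = 1/(1 + exp(−a(x − b))), where x is probe angle. Take adapted b minus baseline b on each background, and inspect a, which would drop if the lines merely made judgments harder.
5. Contrast matched with mismatched shifts within each observer, using bar-to-bar adaptation as a reference.

Any recovered transfer will probably be much smaller than that reference. Support for the background effect comes from few observers, and its mechanism is unsettled, so he should estimate its size from his own contrast before rewriting the paragraph.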